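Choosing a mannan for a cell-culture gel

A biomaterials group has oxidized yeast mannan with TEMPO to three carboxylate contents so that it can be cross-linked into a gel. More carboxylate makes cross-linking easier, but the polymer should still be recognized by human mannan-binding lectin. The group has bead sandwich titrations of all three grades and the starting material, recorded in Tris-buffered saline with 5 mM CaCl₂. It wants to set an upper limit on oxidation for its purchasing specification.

Measure every grade beside native mannan across a calcium series before setting the limit. At 5 mM calcium, carboxylated mannan can look worse relative to native mannan than it does at 30 mM and above, where part of its signal can return. A specification based on one buffer could therefore treat a reversible loss as permanent damage.

A large calcium excess is no protection. At 100 ng/mL and 1.4 mmol/g, carboxylate is only 0.14 µM. This rules out bulk depletion, but leaves local calcium association, charge screening and conformational change as possible causes.

1. Prepare 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, with 5, 30 and 100 mM CaCl₂. Keep each level through capture, washing and detection.
2. Dilute every polymer twofold from 100 ng/mL in each buffer. Continue well below 3 ng/mL, where native mannan may still saturate the readout.
3. Include blanks for each buffer, and confirm that EDTA in excess of calcium abolishes binding.
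4. For each grade and buffer, calculate R, the oxidized concentration divided by the native concentration giving the same unsaturated, blank-corrected signal. A falling R with a fixed native curve shows a buffer-dependent deficit.
5. Compare grades at the lowest calcium level where R plateaus, adding levels if needed. Only the remaining gap is a loss that calcium cannot reverse. Report the whole series.
6. Compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. Equal recovery suggests general charge screening.
7. Check molar mass by size-exclusion chromatography with light scattering before blaming fragmentation.

Expect a remaining gap that grows with oxidation. The evidence covers one lectin and one type of mannan, and no general correction factor exists. R also combines capture and detection, so it is not an affinity per residue. Because high calcium is diagnostic, make sure the chosen grade also performs near 1.2 mM free calcium if the gel will be used under physiological conditions.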